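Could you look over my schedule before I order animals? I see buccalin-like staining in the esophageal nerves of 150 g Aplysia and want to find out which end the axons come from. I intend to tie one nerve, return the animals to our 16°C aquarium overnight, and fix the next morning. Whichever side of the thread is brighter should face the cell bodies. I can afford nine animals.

Move fixation to 72 hours, and score loss of staining. The overnight accumulation suggested by transport speed may not occur. Expect little change after one day and unreliable differences after two. Axons separated from their cell bodies take about three days to dim, probably through degeneration.

1. Place a 6-0 silk tie halfway from the ganglion to the first branches, tight enough to sever the axons. Leave the other nerve alone.
2. Close with sutures and cyanoacrylate, and check that the animals eat again.
3. Fix six on day three and the rest around day five. The interval has only limited, qualitative support and may differ for buccalin.
4. Process both nerves attached to the ganglion, and judge each tied segment against the intact nerve. Otherwise, normal staining beside a faded stretch can resemble accumulation.

Depletion toward the ganglion indicates a largely peripheral source, and depletion toward the gut indicates a central one. No change settles nothing. Verify the source with biocytin backfills plus immunostaining in several preparations.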